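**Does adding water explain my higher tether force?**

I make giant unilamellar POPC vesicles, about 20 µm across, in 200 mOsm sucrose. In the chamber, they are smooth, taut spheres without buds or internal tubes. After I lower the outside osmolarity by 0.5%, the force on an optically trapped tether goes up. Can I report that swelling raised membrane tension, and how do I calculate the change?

Such readings arise because water enters after dilution, the enclosed volume grows, and the membrane must cover it. Tether force reports how hard it is to draw membrane away from that surface.

Swelling can fail to raise this force when spare area is available. In neutrophil-like cells, folds can apparently accommodate a large volume gain without lasting tension. Reports on cells are mixed, so anyone using them should check with paired force measurements.

Your vesicles, however, begin as taut spheres with no buds or tubes. They have no folds to open, so added volume stretches the bilayer. The ordinary interpretation is right, and you can report a tension increase.

Calculate T = F²/(8π²κ), using the steady tether force F and the bending rigidity κ, which is roughly 10⁻¹⁹ J for POPC. For each vesicle, the fold change is (F_after/F_before)², since κ cancels. With no cortex present, this is bilayer tension. Include your routine isotonic exchange control, and note when each reading was taken, because leakage can let a stretched vesicle relax.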